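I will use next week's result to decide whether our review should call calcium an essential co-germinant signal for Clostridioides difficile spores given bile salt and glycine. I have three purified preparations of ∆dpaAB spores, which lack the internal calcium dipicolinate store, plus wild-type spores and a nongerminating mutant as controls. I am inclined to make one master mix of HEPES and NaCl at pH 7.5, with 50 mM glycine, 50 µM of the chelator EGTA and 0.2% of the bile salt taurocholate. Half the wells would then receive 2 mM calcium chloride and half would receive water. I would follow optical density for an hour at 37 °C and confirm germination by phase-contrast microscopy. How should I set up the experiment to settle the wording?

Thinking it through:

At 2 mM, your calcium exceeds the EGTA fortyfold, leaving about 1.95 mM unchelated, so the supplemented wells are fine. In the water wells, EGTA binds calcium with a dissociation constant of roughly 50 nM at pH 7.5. A few micromolar of background calcium would therefore fall to nanomolar levels. Is that more removal than your question needs? An ion can be a signal at millimolar concentrations and support a protein at far lower ones, and adding 2 mM would restore both functions together.

The arithmetic cannot say whether these spores have that second need. The answer so far rests on a small amount of experimental data: just 2 to 10 µM EGTA tends to inhibit germination, and matched calcium partly restores it. A cofactor role is suspected, but no target is known.

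Make the mix without chelator, and let no added calcium versus 2 mM decide the wording. Expect only a small optical density drop without added calcium, roughly 10 to 15%, so confirm it by microscopy against your nongerminating control. In side wells, find the lowest inhibitory EGTA dose and check that equimolar calcium rescues without stimulating on its own. I think it likely that the mutant will germinate unsupplemented, in which case write that calcium enhances germination but is dispensable as a co-germinant signal.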